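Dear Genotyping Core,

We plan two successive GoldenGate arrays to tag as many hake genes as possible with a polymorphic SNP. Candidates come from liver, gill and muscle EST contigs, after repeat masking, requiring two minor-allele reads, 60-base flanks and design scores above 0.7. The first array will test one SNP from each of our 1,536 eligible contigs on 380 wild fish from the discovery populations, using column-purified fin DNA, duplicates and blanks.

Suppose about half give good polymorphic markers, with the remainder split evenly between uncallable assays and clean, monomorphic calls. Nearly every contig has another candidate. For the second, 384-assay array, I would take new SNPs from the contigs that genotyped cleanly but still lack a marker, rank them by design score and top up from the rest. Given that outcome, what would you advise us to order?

Your scenario leaves about 384 monomorphic contigs and 384 uncallable ones, so your rule would fill almost the whole second array from the monomorphic group. The choice turns on which kind of failure is more likely to recur at another position in the same contig.

A clean monomorphic call in 380 fish from the discovery populations is hard to blame on sampling or population mismatch. More probably, the candidate arose from sequencing error, misalignment or paralogous transcripts assembled together. The next candidate comes from the same alignment, often from the same minor-allele reads, so it risks being false too. Ranking by design score offers little protection, because that score predicts whether the chemistry will work and says little about whether the variant exists.

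An uncallable assay tells you much less about polymorphism. Poor DNA is an unlikely explanation with column purification and three quarters of the assays working, and you have already masked recognisable repeats. However, these assays are designed on spliced transcripts and run on genomic DNA. An intron within the oligo footprint can ruin the assay for a perfectly real SNP, and neither 60-base EST flanks nor a high score will reveal it. That fault is local, so a candidate elsewhere gets a largely fresh chance. Some uncallable assays will instead reflect paralogues and could fail again, particularly those with strong signal but compressed or extra clusters.

I would therefore make two changes. First, reverse the priority, starting with uncallable contigs that show no sign of paralogy and topping up with monomorphic contigs whose next candidate is supported by different reads. Second, align the contigs to the closest available fish genome and choose SNPs whose whole footprint lies within one predicted exon. I am fairly confident that your original order risks concentrating false SNPs, though less sure how many genes the switch will gain, since that depends on how many failures were caused by introns.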